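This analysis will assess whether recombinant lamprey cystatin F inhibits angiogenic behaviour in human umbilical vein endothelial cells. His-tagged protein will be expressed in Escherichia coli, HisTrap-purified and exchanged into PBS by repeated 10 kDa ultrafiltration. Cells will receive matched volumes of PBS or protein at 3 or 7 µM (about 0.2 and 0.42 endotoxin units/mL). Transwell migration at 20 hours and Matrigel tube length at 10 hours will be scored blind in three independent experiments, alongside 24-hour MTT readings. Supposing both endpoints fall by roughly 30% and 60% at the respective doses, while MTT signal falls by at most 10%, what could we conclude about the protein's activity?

An endothelial cell in this experiment is detached, mixed with protein and allowed to settle. It attaches within roughly an hour, then spends the remaining time spreading and crawling. Control cells undergo the same handling and dilution of their medium with PBS.

Throughout, the treated cell also encounters endotoxin, which rises with protein dose and could in principle mimic a dose response. However, 0.2 to 0.42 units/mL is roughly 20 to 40 pg/mL. That might cause slight inflammatory signalling, but substantial effects on endothelial movement or survival generally require nanograms to micrograms per millilitre. The amount is probably at least a hundredfold too small to explain 60% inhibition.

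The cell could also meet leftover imidazole, but three tenfold exchanges would reduce roughly 250 mM to 0.25 mM, before further dilution into medium. That is unlikely to stop it moving.

Finally, a dying cell would neither migrate nor form tubes. Yet the MTT reading comes after both endpoints and shows at least 90% of metabolic signal remaining. Although the culture surfaces differ, so small a loss, whether from death or slower division, is a poor explanation for a 30 to 60% deficit.

The reasonable conclusion is that recombinant lamprey cystatin F inhibits endothelial migration and tube formation in vitro in a dose-dependent manner, with half-maximal inhibition at roughly 5 to 6 µM and little cytotoxicity. Whether it acts through protease inhibition, or suppresses angiogenesis in an animal, remains untested.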